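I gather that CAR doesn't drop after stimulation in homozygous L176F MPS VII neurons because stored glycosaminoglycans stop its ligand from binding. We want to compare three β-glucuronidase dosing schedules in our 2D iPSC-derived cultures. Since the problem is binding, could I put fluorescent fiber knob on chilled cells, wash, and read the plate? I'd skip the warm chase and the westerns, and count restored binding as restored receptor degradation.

Keep measuring ligand-induced CAR loss, because that is what is known to fail in these neurons and to recover with enzyme. The defect comes from β-glucuronidase deficiency, but blocked binding is only one possible link, and a disturbed lipid-raft entry route is another. If ligand binds normally and a later step fails, your plate would look healthy under every schedule, including a useless one. Even improved binding wouldn't show that the receptor was then removed.

Here is how I would run it.

1. Prepare healthy neurons, untreated patient neurons and patient neurons on each schedule. Don't economize with progenitors, which lose CAR normally even without treatment.

2. Give each group wells with canine adenovirus type 2 fiber knob for CAR, wells with EGF for EGFR, and wells without ligand.

3. Start from the conditions that work in progenitors. Bind ligand at 200 ng/mL for 15 minutes at 4°C, then replace it with fresh medium at 37°C.

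4. Lyse at 0, 0.5 and 2 hours for CAR and at 0, 0.5, 4 and 24 hours for EGFR. Immunoblot and normalize for loading.

5. Look at the healthy neurons first. Expect them to lose more than half their CAR, and change the timing if the drop is unclear.

6. Compare the patient groups. Expect CAR to stay level without enzyme and to fall about as far as in healthy cells with effective treatment. EGFR should fall throughout, so it shows selectivity but cannot rank schedules. If untreated cells lose both normally, that clears only those two receptors.

7. To locate the failure, add surface labeling and a lysosomal inhibitor control, which separate failed uptake from failed digestion. Your cold binding measurement fits here as a test of the glycosaminoglycan idea.

Choose the schedule that brings CAR loss closest to the healthy response.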